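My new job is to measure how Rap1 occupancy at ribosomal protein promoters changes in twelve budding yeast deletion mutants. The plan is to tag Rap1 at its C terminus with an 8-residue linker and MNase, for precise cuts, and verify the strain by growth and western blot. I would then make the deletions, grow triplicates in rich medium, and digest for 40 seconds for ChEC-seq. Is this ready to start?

Everything here depends on an attached enzyme touching something that its carrier holds, and neither check tests that contact. An enzyme can be intact and on the right carrier, yet be mounted too far from its substrate for a short connection to bridge the gap. Silence then looks just like absence of the carrier.

Rap1's C-terminal domain is predicted to sit above its DNA-binding domains, which would put my mounting point on the wrong side. With 8 residues this fusion gives no detectable cleavage, whereas with 33 it cuts strongly. Distance is the likely explanation, though it isn't proven. I could pass both checks, make twelve mutants and have no occupancy to compare in any of them.

The design has to change first. A shorter linker doesn't reliably buy precision, and even Abf1 and Reb1 get none from it. I'll use the established linker of about 33 residues, with its triple FLAG and cloning residues, followed by MNase residues 83–231. I won't compromise at 20, since intermediate lengths are untested.

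Before making any deletion, I'll add calcium to permeabilised cells of the parent and run the DNA on a gel. It should smear by about 2.5 minutes, when free nuclear MNase has barely started. Then I'll pick the best time between 10 and 60 seconds and begin the mutants.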